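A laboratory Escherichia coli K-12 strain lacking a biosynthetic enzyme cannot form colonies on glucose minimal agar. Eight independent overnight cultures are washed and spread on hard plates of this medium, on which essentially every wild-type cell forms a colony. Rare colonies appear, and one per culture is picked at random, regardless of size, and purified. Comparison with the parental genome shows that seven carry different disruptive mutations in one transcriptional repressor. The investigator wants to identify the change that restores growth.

Before ranking genes by recurrence, consider what a cell had to do to be recovered. Recurrence becomes misleading when the procedure also favors improved versions of normal cells. At an expanding edge in soft agar, for example, faster spreaders can take over even a wild-type population. Such experiments require sequencing of wild-type isolates selected in the same way.

Here a cell only had to form a colony, which essentially every wild-type cell already does. Size played no part in picking, so a general improvement in growth would offer little additional chance of recovery. A parallel set of wild-type genomes is unnecessary, and the ordinary analysis applies.

Subtract the parent's variants, include large deletions, and count independent hits per gene. Seven different disruptions make loss of the repressor the strong candidate, perhaps because it releases expression of a substitute enzyme. Inspect the eighth isolate for changes in the repressor's targets or their promoters. To confirm the assignment, delete the repressor in the original mutant and test colony formation on minimal agar. Supplying an intact copy should abolish the rescue.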